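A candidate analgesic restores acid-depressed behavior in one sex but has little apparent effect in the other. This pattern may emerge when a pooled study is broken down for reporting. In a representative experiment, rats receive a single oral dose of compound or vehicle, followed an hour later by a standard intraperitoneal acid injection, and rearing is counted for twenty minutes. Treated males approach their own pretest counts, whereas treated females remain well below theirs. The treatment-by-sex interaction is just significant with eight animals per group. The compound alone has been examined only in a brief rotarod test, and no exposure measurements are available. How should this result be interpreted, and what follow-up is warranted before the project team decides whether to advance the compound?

Treat this as a provisional sex difference. A borderline interaction with eight per group, particularly if found after the fact, may shrink on replication.

If it is real, exposure is the first suspect. Female rats often clear compounds more slowly, so sedation could mask analgesia, and a brief rotarod test can miss reduced rearing. Alternatively, females may form less active metabolite or be more strongly affected by the acid, making a weak analgesic look male-specific. Sex differences in acid sensitivity are inconsistent across labs, so compare your raw baselines and acid-only counts first. If females are more depressed, lower their concentration to match the males' partial depression, and confirm recovery before retesting.

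Next, measure plasma and, if relevant, brain concentrations at 60 to 80 minutes, and test the compound alone on rearing in both sexes. Then replicate with three doses and a ketoprofen control, powered for the interaction.

Advance if females respond at a nonsedating exposure. Failure at matched exposure and acid-induced depression, despite ketoprofen working, would support a pharmacodynamic difference.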